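Does a spore that carries instructions for a fluorescent label necessarily glow? With plasmid-borne labels, many stay dark although nearly all keep the plasmid's resistance marker. The cause is unknown, but the label must also be made, matured and attached.

Nor does steady light scattering show that an additive has protected a frozen and thawed protein. Halting the growth of existing clumps takes far less additive than keeping the protein dissolved. Each check covers only part of what success requires.

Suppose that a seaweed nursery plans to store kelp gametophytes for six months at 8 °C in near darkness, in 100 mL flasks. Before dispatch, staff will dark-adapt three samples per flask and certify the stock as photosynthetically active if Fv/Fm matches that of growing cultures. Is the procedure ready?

Like the resistance marker and the steady trace, Fv/Fm is a partial check. It shows photosystem II's potential, while the certificate promises electron flow under light. Inactive stock might therefore pass.

In glacier algae, a normal-looking 0.5 can outlast all measurable electron transport. For kelp this is only a suspicion, but the procedure should test it. Add a rapid light curve before storage and before dispatch, using about nine 20-second steps that saturate fresh gametophytes. Active stock should show measurable transport, whose maximum can be compared with its starting value. Until that is measured, the certificate should state only that variable fluorescence persists.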